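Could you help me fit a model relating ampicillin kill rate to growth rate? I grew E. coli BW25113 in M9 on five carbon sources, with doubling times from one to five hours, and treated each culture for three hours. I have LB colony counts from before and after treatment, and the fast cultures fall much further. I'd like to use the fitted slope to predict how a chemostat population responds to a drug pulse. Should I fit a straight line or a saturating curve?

Check the survivor counts before choosing a curve. LB can miss damaged cells that would recover in M9, by something like fiftyfold in fast cultures and very little in slow ones. Over three hours, that would add ln(50)/3, or about 1.3 per hour, to the kill rates at just one end of your graph. Your chemostat prediction would inherit the exaggerated slope.

First, repeat the exposures with independent cultures. Wash samples taken before and after treatment, and restore their volume in drug-free M9 with the same carbon source.

Next, run six tenfold dilution series per sample in that medium, far enough to leave sterile wells. Protect them from drying and incubate until no more turn turbid, allowing about six days for your slowest medium.

Convert the positive wells to most probable numbers (MPN) with a calculator, and compute the average hourly kill rate as −ln(MPN after/MPN before)/3. Fit both models to those rates, carrying their uncertainty through.

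Also plate every suspension, and keep your old counts only for carbon sources where plates and liquid agree. Please don't simply multiply by fifty, because that magnitude rests on one strain and yours may differ.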